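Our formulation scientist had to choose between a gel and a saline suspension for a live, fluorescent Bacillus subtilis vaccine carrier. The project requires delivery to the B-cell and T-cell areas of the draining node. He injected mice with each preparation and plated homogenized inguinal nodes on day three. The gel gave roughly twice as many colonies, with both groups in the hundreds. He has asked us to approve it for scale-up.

Ranking formulations by colonies per node is customary, but it gives equal credit to bacteria that entered and bacteria trapped in the capsule or attached vessels. Trapping alone can account for totals of this size. The gel might simply leave more cells at the periphery, so the ranking for useful delivery could vanish or reverse.

Approval should wait for the following work. For each formulation, collect day-three nodes for both culture and histology, using separate animals. Keep the tissue around the histology nodes, take frozen sections at several levels, and stain for B220 and CD3 with a nuclear counterstain. Scan whole sections at about 40×, using recipients of unlabeled bacteria to judge background. Tally all intact bacteria separately for outer tissue, capsule or subcapsular sinus, B-cell areas and T-cell areas.

Compare the groups, mouse by mouse, on the number and fraction in the lymphocyte areas, with similar amounts of tissue sampled. Favor the preparation that combines interior bacteria with positive cultures. Evidence on the size of the peripheral contribution is limited, and these tallies will show how much it matters for Bacillus.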